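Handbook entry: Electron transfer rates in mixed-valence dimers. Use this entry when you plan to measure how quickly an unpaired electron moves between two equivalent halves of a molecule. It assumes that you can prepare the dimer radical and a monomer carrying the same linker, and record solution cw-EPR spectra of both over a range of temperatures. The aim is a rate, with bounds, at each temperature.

Hopping averages unresolved proton couplings along with resolved ones. In weakly coupled zinc porphyrin dimer cations, nitrogen-only exchange simulations can fit poorly even though halved ¹⁴N couplings and monomer widths reproduce the room-temperature spectrum. Either neglected proton modulation or missing static broadening could be responsible.

1. Compare monomer and dimer near-infrared bands, because a hopping model requires localized charge.
2. Choose the route. For those zinc cations, go to step 3. For other linkers, metals or radicals, fit once with resolved couplings plus a fixed Gaussian width that reproduces the monomer, and again with realistic trial protons exchanged and the residual width refitted. If both fit well and the rates agree within uncertainty, keep the simpler model and skip steps 3, 4 and 6. If not, follow every step.
3. Record frozen-solution ¹H ENDOR of both compounds, for example Q-band Mims at 80 K, to constrain the couplings that EPR leaves unresolved.
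4. Simulate the overlapping signals, starting from DFT. It puts too much spin on the linker in the zinc cations, so keep its pattern within each fragment, calculate distributed point-dipole tensors, and fit the porphyrin's spin fraction to ENDOR.
5. Measure a similarly sized delocalized dimer and exclude temperatures where it broadens, since the model assumes fast tumbling. Biphenyl-linked zinc cations fit well at X-band from about 225 to 298 K, but poorly near 200 K.
6. Exchange the five largest isotropic proton couplings alongside the resolved ones, which for a porphyrin are four nitrogens per site. This improves the zinc cations' fits, though agreement is no measure of rate accuracy.
7. Fix the residual width so that only the dimer's rate varies. One option is to fit the monomer at each temperature with the same model at 10⁻¹⁰ MHz, which effectively stops exchange.
8. Fit the rate. Report as bounds the rates that raise the root-mean-square deviation by 5%, stating that they exclude coupling errors.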